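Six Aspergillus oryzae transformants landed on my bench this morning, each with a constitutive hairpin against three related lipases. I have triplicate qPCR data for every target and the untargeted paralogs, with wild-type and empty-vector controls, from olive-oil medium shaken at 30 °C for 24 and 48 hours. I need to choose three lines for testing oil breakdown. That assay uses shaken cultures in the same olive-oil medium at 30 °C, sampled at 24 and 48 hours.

Do these RNA samples represent the fungus whose behavior we'll score? Culture rankings can mislead when lines move into a host or onto another substrate, where previously silenced genes may escape. Here, oil breakdown is measured in the medium used for screening, at matching temperature and times. The existing data are the right basis for choosing, and I can go ahead today.

I'll make the routine checks that the primers lie outside the hairpin, the references are stable and amplification is close to 100% efficient. For each lipase, I'll take its Cq minus the average reference Cq, subtract the wild-type value for that hour, and convert the resulting ΔΔCq with 2^(−ΔΔCq). The empty-vector strain should sit near one.

I'll pick the three independent lines with the strongest reduction of each target at both times, keeping the genes in separate columns and looking for any rise in their paralogs. During the oil assay, I'll record biomass, confirm expression and measure total lipase activity. If the three lines agree, I'll report the effect for growth in this medium.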